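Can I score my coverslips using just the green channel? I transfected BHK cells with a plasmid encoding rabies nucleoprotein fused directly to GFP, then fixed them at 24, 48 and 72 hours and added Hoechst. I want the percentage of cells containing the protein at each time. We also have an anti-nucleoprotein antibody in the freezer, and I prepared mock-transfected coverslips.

Best answer: Yes. Antibody staining becomes the deciding marker when GFP and nucleoprotein are separate proteins with different lifetimes. That is the likely reason green counts miss vaccine-infected cells in fox tonsils from day 2: nucleoprotein builds up in inclusions while soluble GFP disappears.

Your GFP is attached to the nucleoprotein, so it accumulates wherever that protein does. Set a cutoff using the mock coverslips, choose fields in the Hoechst channel, and keep exposures constant. For each time, report 100 × green cells/total nucleated cells.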